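Dear student,

Seeing a yeast patch stain just as darkly without its inducer, you might decide that induction does nothing. With strong Pichia secretors, that would be rash. The uninduced promoter probably leaks, and hours of collection on a membrane, followed by amplified staining, turn a trickle into a full signal.

Imaging physicists can be fooled too. Room lighting may add radio noise to faint scans even when switched off, probably because its electronics remain powered, so flicking the switch reveals nothing. Both comparisons lack a real zero. Now consider your project.

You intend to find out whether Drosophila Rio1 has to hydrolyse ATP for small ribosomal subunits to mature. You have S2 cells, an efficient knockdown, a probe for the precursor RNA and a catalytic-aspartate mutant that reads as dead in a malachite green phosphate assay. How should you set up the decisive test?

Your mutant could be another incomplete shutdown, and a subunit needing one reaction would be as easily satisfied as that membrane. Rescue would then persuade you to write off chemistry that was still happening. An empty vector won't resolve this, since it takes away binding along with hydrolysis.

I can only suspect this in flies, but the human counterpart, RIOK1 D324A, apparently cleaves ATP and keeps the pieces, as ADP and a phospho-aspartate. Your assay sees only liberated phosphate, so rescue would not prove catalysis expendable.

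Collect stalled precursors carrying each protein and give them an hour with buffer, 1 mM ATP or 1 mM non-hydrolysable AMP-PNP. Maturation with the analogue would point to binding, although failure might just mean poor mimicry. Then offer the mutant alpha-labelled ATP, and denature the sample so that any captive ADP is counted.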